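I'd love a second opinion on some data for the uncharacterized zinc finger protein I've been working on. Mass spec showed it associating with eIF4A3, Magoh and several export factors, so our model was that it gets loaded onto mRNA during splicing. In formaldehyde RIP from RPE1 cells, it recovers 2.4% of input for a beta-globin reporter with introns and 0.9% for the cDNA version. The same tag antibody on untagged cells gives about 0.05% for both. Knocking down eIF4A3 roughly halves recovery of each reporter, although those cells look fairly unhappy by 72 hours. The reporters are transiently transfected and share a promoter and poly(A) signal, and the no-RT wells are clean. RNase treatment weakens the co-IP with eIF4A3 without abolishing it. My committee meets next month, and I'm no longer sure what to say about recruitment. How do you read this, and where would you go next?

I read this as splicing enhancing recruitment without being required for it. Introns give about 2.7-fold more recovery, but the cDNA is still 18-fold above background. Recruitment through export factors would fit, since TREX reaches both spliced and intronless mRNAs.

The knockdown leaves exon junction complex dependence open. Sick cells could explain the drop, but eIF4A3 can also bind intronless mRNAs weakly, so it could be recruiting your protein to both reporters. That binding varies with transcript and protocol, so check your cDNA reporter by eIF4A3 RIP against matched IgG.

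First, check the cDNA reporter for cryptic splicing by RT-PCR across the whole transcript, and check the vector for an intron. Run endogenous intronless and spliced transcripts on your existing RIP samples too. Then repeat the knockdown at 36 to 48 hours, alongside ALYREF or combined UAP56/URH49 depletion, checking protein recovery. Use nuclear extracts, since splicing and export blocks both change where the RNA sits. Losing the intron advantage would implicate the junction complex, and a drop in both signals in healthy eIF4A3-depleted cells could too, while losing both signals only after export factor depletion would favor TREX. If none of these happens, CLIP would test for direct binding.

I'd tell the committee that the protein associates with mRNPs, that introns enhance this on a reporter, and that you're testing the recruitment route.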